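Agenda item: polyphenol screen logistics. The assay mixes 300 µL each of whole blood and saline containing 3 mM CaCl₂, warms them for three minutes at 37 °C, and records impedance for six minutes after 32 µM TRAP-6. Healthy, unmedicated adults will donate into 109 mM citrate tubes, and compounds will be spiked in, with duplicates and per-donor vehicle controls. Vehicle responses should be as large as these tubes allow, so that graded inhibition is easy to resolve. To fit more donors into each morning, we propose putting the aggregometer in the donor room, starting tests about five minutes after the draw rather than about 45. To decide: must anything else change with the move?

The move changes the age of the blood, and platelets five minutes after venepuncture are not in the same state as platelets at 45. Drawing blood exposes them to shear, traces of released ADP and an abrupt fall in ionised calcium, while short-lived endothelial inhibitory signals may still be wearing off. Freshly drawn platelets can therefore respond less strongly and less consistently for a while. Your present delay has been giving them a rest, whether or not anyone intended it.

Could the rest of the protocol cover for losing that? The three-minute warming step brings the mixture to temperature, but it only takes the blood to about eight minutes old. The calcium in the diluent partly offsets the citrate, but it is there at either timing and does nothing to replace recovery time. TRAP-6 at 32 µM is a strong stimulus and may soften the effect. Still, impedance depends on platelets attaching and building up on the electrodes, so ample agonist doesn't guarantee the largest signal.

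Per-donor vehicle controls deal with differences between people, and duplicates deal with scatter, but neither restores a response that is low in every cuvette. Worse, if responsiveness rises during the first half hour, a vehicle run first and a compound run later would have different baselines, which could hide modest inhibition. I can't say how large the loss would be, but it works directly against the range you want. Medication isn't a concern with these donors, and the change of room matters little to a temperature-controlled instrument.

You also needn't give up much throughput, because tubes can rest while the next donor is bled or the previous sample is tested. With staggered appointments, the wait is paid mostly once, at the start of the morning.

Move the aggregometer, but drop the five-minute start. Leave the capped tubes undisturbed at room temperature for at least 30 minutes, and finish each donor's tests within about two hours of the draw, before storage starts to erode the response. The assay itself can stay as it is.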